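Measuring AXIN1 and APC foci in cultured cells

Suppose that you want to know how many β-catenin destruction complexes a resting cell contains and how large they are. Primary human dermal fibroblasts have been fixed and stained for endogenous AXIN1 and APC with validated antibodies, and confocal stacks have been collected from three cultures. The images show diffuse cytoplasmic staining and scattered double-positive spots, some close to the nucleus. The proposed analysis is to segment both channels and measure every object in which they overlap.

Before counting, consider whether the cells contain something that gathers these proteins artificially. HEK293 cells do. Their resident adenoviral protein, E1B-55k, collects endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm, even when nothing is overexpressed. Laboratories differ in how readily they see it, so users of that line or its derivatives should check their own cultures by co-staining E1B-55k. They should then score the aggregates separately and confirm their conclusions by knockdown and in an unrelated line.

The cells here are primary fibroblasts, which have no E1B-55k. The proposed analysis is therefore appropriate, and it proceeds as follows.

1. Check bleed-through with single-stained samples, and correct channel registration with multicolor beads.
2. Outline each cell, subtract background, and set thresholds against negative controls. Apply the same rules to all three cultures.
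3. Segment AXIN1 and APC in three dimensions, and identify double-positive objects using an overlap criterion chosen in advance.
4. Estimate chance overlap by shifting one channel relative to the other within the cytoplasm.
5. Record the number and size of the double-positive objects, along with the diffuse intensity, in at least 100 cells.
6. Summarize each culture separately so that variation between cultures is visible.

Keep the spots near the nucleus in the count. Position alone does not establish an artifact, and these cells offer no viral protein to stain, mask or deplete.

The ordinary limits of light microscopy still apply. Overlap shows that two proteins share a location without showing that they are degrading β-catenin, so describe the objects as candidate complexes. Native complexes may also be smaller than a confocal microscope can resolve. The width of a diffraction-limited spot is only an upper bound on its size, and diffuse staining may contain complexes that the count misses.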